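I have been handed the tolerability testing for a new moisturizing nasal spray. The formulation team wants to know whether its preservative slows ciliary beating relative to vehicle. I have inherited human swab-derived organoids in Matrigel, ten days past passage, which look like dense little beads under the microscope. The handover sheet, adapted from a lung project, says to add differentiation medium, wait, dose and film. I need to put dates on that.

Those dense beads have no obvious lumen. Cilia normally face inward in Matrigel, so they probably need a cavity, which lung organoids already have. If I follow the sheet, even my vehicle wells may have almost nothing to film.

I will photograph the cultures today, day 0, and give them Advanced DMEM/F-12 with just 1% each of HEPES, GlutaMAX and penicillin/streptomycin, leaving out growth factors and inhibitors. I will refeed on day 2 and look for more numerous, wider lumens on day 4. Only then will I start complete PneumaCult-ALI with 10 µM DAPT, changed every second day. On days 10–14 I will count beating across all organoids at 400× and stain a spare well for acetylated tubulin. Dosing gets a fixed date soon afterward.

Not every lab sees a benefit, so my pilot needs directly switched wells as a check. I also do not know whether pretreatment alters beat frequency, so the preservative and vehicle wells must be prepared identically.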